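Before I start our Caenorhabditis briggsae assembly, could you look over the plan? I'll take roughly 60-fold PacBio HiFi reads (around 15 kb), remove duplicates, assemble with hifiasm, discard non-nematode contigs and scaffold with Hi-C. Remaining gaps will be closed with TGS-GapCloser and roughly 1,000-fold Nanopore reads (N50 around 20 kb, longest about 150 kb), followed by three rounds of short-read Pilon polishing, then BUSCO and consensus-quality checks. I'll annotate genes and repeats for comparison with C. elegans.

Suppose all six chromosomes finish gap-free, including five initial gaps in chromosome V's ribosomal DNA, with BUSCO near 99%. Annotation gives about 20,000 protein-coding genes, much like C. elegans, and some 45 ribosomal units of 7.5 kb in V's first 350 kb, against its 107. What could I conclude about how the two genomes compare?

Your reads should handle ordinary sequence very well, but the ribosomal array asks more of each step. A 15 kb HiFi read covers only two nearly identical units, so hifiasm has little to tell copies apart, and five gaps there suggest that it struggled. Hi-C can place the pieces but cannot count the units between them. TGS-GapCloser then looks for reads matching both sides of a gap, and when both sides are ribosomal DNA, almost any ribosomal read will fit. It can therefore close the gap while omitting many copies. Pilon cannot restore them, and may smooth away the variants that distinguish units.

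Even 45 units occupy about 340 kb, more than twice your longest Nanopore read, and 107 would occupy about 800 kb. No read spans the array, whatever the coverage. Erasing the apparent species difference takes only a 2.4-fold collapse, which is entirely plausible for ribosomal DNA. BUSCO and consensus quality would still look excellent, since the single-copy genes are present and the retained units are correctly spelled.

The gene total could also shift with annotation method or retained duplicate contigs. However, a selfing nematode has little heterozygosity to create false duplicates, and a shift of several percent wouldn't upset a claim of broad similarity.

You could conclude that the two species have similar numbers of protein-coding genes, but not that C. briggsae has fewer ribosomal units. The 45 is the number assembled, and the real array is probably longer. Estimate it by dividing mean read depth over one ribosomal unit, with all ribosomal reads mapped to that unit, by single-copy depth. Compare the Nanopore, HiFi and short-read estimates, using reads from before duplicate removal, which can discard real repeat copies. Make the same estimate for C. elegans, and report the array's length as unresolved unless depth and variant-anchored overlapping reads support it.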